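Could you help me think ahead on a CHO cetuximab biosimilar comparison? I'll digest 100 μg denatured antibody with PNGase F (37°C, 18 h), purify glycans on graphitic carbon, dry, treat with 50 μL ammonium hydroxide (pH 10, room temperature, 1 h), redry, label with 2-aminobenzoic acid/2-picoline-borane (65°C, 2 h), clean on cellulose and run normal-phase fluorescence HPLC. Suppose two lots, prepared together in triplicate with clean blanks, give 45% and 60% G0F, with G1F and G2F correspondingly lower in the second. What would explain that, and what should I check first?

G0F, G1F and G2F share a fucosylated biantennary structure and carry zero, one and two galactoses. A rise in G0F at the expense of the other two therefore points to less galactosylation, and 15 percentage points is far beyond the point or two of scatter roughly expected between good replicate preparations.

Could the ammonium hydroxide have produced that pattern? Base can epimerize or peel reducing glycans, but an hour at pH 10 and room temperature is mild, and those reactions start at the reducing end, which all three glycans share. They would not selectively remove terminal galactose to turn G1F and G2F into G0F. Both lots also receive the same treatment side by side, so this step cannot reasonably explain the gap. Labeling adds one fluorophore at that same reducing end, making relative peak areas a good measure of molar proportions.

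In CHO cells, galactosylation depends on galactosyltransferase activity, its manganese cofactor, UDP-galactose supply and Golgi pH. It commonly shifts with changes in medium or feed, ammonia accumulation in the bioreactor, culture pH or harvest time. Cetuximab carries both Fab and Fc glycans, and your denatured digest pools them, so the result describes the whole antibody. IdeS digestion followed by subunit LC-MS would locate the change if your comparability assessment needs that.

The explanation would be a real lot difference, with the second lot less galactosylated, most likely because of cell culture conditions. Check the two production records first, starting with medium and feed lots, manganese and galactose supplementation, then ammonia and pH profiles, harvest day and viability.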